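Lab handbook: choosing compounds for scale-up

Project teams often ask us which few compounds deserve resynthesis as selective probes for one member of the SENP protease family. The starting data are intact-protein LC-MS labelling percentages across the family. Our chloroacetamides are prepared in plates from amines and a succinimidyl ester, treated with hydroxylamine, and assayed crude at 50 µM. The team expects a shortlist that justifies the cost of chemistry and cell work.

A labelling percentage is meaningful only while the protein gives a sound signal, and carried-over hydroxylamine can remove that signal for individual family members.

1. Inspect absolute intensities. Treat vanished protein as missing data, because scoring it as unlabelled creates false selectivity.
2. Test every protease under full assay conditions with DMSO, hydroxylamine, and quenched and unquenched amine-free mixtures. Relatedness does not predict tolerance, and no universally safe concentration is known.
3. Rescreen sensitive proteases unquenched if their unquenched blanks remain mostly unmodified. Include reagent-only wells, because surviving ester adds about 76 Da per acylation. Heavy background calls for less ester or purification.
4. Retain compounds whose expected single adduct exceeds the purified parent's at 50 µM. Remove multiple labellers, since they react at more than one site.
5. Rank within each protease and quench condition, because differences between quenched and unquenched screens cannot establish selectivity.
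6. Recommend scale-up only after retesting small purified batches and profiling them competitively in lysate. High labelling may merely indicate a more reactive or lipophilic compound.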